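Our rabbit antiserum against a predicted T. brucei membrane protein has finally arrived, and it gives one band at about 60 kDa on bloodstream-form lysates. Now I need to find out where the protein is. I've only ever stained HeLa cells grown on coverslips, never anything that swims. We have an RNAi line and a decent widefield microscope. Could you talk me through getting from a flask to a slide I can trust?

Fix the cells in suspension, then stick them down and stain much as for HeLa.

1. Chill and spin 10 million log-phase cells (800 g, 10 minutes, 4°C) and wash in cold PBS with 10 mM glucose.
2. Fix in cold 3% formaldehyde for 10 minutes on ice, as warmer fixation can hide proteins beneath the VSG surface coat. Wash, and settle on polylysine slides for 30 minutes, keeping them wet.
3. Permeabilise half with 0.1% Triton for 10 minutes to distinguish internal from surface staining.
4. Block in 3% BSA, then apply antiserum (1:100, 1:500, 1:2000) and secondary (1:1000), an hour each, washing after each antibody.
5. Mount with DAPI and take z-stacks at 100x.

Trust a pattern that fades after western-confirmed RNAi at matched exposures and is absent from pre-immune and secondary-only controls. If everything is blank, try fixing in methanol at −20°C.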